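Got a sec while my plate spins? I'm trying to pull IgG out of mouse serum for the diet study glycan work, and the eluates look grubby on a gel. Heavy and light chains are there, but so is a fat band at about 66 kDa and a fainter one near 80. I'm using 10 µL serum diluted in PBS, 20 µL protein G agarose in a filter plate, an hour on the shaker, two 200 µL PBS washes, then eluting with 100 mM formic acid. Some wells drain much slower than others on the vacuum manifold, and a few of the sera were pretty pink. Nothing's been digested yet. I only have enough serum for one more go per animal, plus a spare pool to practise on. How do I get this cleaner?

Wash more, and more thoroughly. The 66 kDa band is almost certainly albumin and the one near 80 is probably transferrin, both typical of serum carried over after only two washes. Transferrin matters most here because it brings its own sialylated glycans.

After binding, try five 200 µL PBS washes, shaking for a minute each time to resuspend the beads, then two with water to remove salt. Blot the underside of the plate and elute into a fresh collection plate, since drips on the nozzles can undo the washing.

The slow wells are probably clogged with fibrin or fat, especially if one diet is high in fat, and will wash poorly. Dilute the serum to 200 µL, spin at about 15,000 g for 10 minutes, and avoid both the pellet and any floating layer. Make sure every well empties between washes, using a minute or two at about 500 g if the vacuum is uneven. The pink is haemolysis, which doesn't explain those bands. Haemoglobin should wash through, so just note those samples.

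On the spare pool, compare your current method, the longer wash, and the longer wash with 0.5 M NaCl in the first three rounds, all in triplicate. Add a well with serum but no beads, and run the last washes alongside the eluates. Albumin in the last wash means you need more washing, while improvement with salt means it was sticking nonspecifically. If it appears in the bead-free eluate, the plate is holding it, so bind and wash in tubes and transfer the beads for elution. Magnetic protein G beads are the fallback if clogging persists.

Keep your existing eluates, and neutralise them now with 1 M ammonium bicarbonate to about pH 7 to protect the IgG and its sialic acids. A second pass over fresh protein G may clean them up without touching your remaining serum. Check recovery on a pool eluate first, then treat every animal the same way.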